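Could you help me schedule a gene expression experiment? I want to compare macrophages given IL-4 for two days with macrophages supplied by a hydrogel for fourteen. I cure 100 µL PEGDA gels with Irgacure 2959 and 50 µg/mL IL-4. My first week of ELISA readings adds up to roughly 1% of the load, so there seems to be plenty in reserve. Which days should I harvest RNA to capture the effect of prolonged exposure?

Remake the gels before booking harvests, or your prolonged group may receive very little IL-4 after the first few days. The missing 99% is unlikely to be a usable reserve. At this low loading, radicals from the cure have probably damaged it or tied it to the network.

1. Polymerise cytokine-free gels from 10% 4 kDa PEGDA plus 5% 3-sulfopropyl acrylate potassium salt. Its sulfonate groups attract IL-4 and stretch delivery over weeks.
2. Give them five days in PBS at 37 °C, then sterilise them and rinse three times.
3. Only now add IL-4, incubating each gel in 0.5 mL at about 2 µg/mL for a day at 37 °C.
4. Run a fortnight's pilot using your culture volume and feeding schedule. Check that every interval reaches the concentration your cells require.
5. Confirm that late medium induces CCL18 and CCL22 about as well as matched fresh cytokine, with blank-gel medium as the negative control.

If those checks pass, harvest both groups on days 2, 7 and 14. The evidence for this design comes from cells given collected medium, so either dose that way or validate direct co-culture first.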